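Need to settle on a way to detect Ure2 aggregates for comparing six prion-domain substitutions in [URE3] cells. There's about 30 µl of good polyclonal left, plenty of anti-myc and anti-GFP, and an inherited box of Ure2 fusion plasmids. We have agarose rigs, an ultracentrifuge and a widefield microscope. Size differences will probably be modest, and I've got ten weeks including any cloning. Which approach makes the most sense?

I'd use SDD-AGE on untagged Ure2 with the polyclonal. Tags can alter [URE3] propagation and polymer size, and 30 µl gives about fifteen 10 ml incubations if it works at 1:5,000.

1. Titrate the antibody on wild-type [URE3] and cured lysates while building the mutants. Save diluted antibody at 4 °C with azide for reuse.
2. Confirm that each mutant retains [URE3], then run three clones each beside wild type on 1.5% agarose with 0.1% SDS.
3. Compare lane profiles, including a boiled monomer control.

If the signal is inadequate by week two, switch to full-length Ure2-myc as the sole copy, sequencing any inherited plasmid and checking propagation first. Pelleting is better for measuring the aggregated fraction and GFP for seeing foci, but neither will resolve modest size differences well.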